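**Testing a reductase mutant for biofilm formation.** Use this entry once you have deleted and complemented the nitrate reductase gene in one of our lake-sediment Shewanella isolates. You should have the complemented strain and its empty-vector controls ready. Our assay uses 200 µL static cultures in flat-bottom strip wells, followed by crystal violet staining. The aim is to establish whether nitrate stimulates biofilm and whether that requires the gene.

1. Include plasmid-free parent and mutant, and grow everything with and without nitrate. Vector alone can build enough surface ring to mask a twofold response.
2. Choose your primary measure beforehand. The bottom is sensible because anaerobic attachment can concentrate there.
3. **Photograph dried strips from the side and below, and score both regions before adding solvent.** Dissolving erases location. If rings are modest and uniform, extract whole wells.
4. Otherwise, place 50 µL of 30% acetic acid on the bottom, covered and unshaken, for 15 minutes. Avoid the walls to spare the ring. Transfer everything into 50 µL of solvent.
5. Extract the walls in 250 µL for 15 minutes and transfer 100 µL, so that reading volumes match.
6. Read at 590 nm and subtract matching blanks. Multiply by dilution and extraction volume (2 × 50 for bottoms, 1 × 250 for rings) to compare amounts.
7. Pilot this split, because it is unvalidated. Bottoms should clear, rings should survive, and sums should match parallel whole wells. Failing that, quantify bottom images.
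8. Measure nitrite to confirm complementation independently.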